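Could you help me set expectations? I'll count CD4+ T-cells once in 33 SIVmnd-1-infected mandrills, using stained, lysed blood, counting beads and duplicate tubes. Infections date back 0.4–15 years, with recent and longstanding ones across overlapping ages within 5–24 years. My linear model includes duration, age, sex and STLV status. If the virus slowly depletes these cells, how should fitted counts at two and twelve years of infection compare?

The assay counts cells bearing detectable CD4 against a known number of beads, giving a concentration in blood directly. Expansion of CD8 cells therefore cannot mimic depletion as it could with percentages. If the virus had no cumulative effect, otherwise comparable animals infected for two and twelve years should have about the same fitted count.

Age could imitate depletion, since CD4 counts tend to fall with age and long infections require older animals. However, recent and longstanding infections occur at overlapping ages here, so the model has the comparisons needed to separate the two. A spurious duration effect would require a strongly curved age relationship that also tracked duration after adjustment. Some leakage is possible, but the likelier cost is a wider confidence interval.

Cells could also escape counting by losing surface CD4, as happens in some natural SIV hosts. To hide or reverse real depletion, though, that loss would have to diminish substantially with years of infection, and there is no reason to expect this. The blood is also unstimulated, so the staining procedure should not cause it.

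The remaining limit is variation between animals. With a residual standard deviation of roughly 250 cells per microlitre and a standard deviation in duration of about four years, 33 animals give a standard error of roughly 110 to 150 cells per microlitre on a ten-year contrast. A loss of 30 to 40 cells per year would probably be detectable, whereas 10 per year probably would not.

If the virus slowly depletes these cells, the fitted count should be lower at twelve years than at two, with age, sex and STLV status held constant. The gap will be ten times the annual slope, so an illustrative loss of 30 cells per microlitre per year gives about 300 fewer cells per microlitre. The design is suited to estimating that difference.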